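Two copies of a first exon can give one plant two versions of a transcript. I read that PCR may favour the rarer version, probably because their leaders differ, so it wins among the clones until someone changes the primer.

I also read about bacterial draft genomes. Transfer RNA genes vanish from them because they lie in repeats longer than the reads, however deep the sequencing. The common pattern is that what comes out depends on which sequences the method handles well.

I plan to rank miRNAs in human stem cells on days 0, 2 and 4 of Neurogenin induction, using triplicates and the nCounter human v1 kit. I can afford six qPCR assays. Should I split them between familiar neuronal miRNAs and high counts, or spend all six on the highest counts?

In the second option, the measurement nominates its own checks, so anything it recovers badly is never examined. My panel corresponds to the primer or assembler, and its top count to the majority clone. I could confirm six real miRNAs and still crown the wrong one.

The particular gap has to be learned: v1 can miss miR-124 although qRT-PCR indicates that it dominates these neurons. The evidence is slim and the reason unknown.

I'll split the assays, including miR-124 regardless of its counts, with miR-302a and miR-96 as anchors wherever both platforms measure them well. In each sample I'll estimate miR-124 as anchor counts × 2^(anchor Cq − miR-124 Cq), average the two values, and recompute every share, checking that the ranking holds with either anchor alone.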